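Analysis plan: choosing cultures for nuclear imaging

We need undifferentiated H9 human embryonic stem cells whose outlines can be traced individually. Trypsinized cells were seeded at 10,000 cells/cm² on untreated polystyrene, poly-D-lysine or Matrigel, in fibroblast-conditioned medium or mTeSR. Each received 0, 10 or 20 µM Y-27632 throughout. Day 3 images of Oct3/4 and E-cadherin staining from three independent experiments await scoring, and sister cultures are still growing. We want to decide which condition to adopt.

Each combination of surface, medium and dose will be analyzed separately. Y-27632 inhibits ROCK and thereby weakens myosin II-dependent junctions, but the resulting arrangement depends on what the cells can attach to. Treating dose as a survival variable, or averaging over media, would conceal this.

1. **State predictions.** Our lead candidate is untreated plastic with conditioned medium and 10 µM, which should give attached, separate cells. Omitting inhibitor or substituting mTeSR should largely prevent attachment. Poly-D-lysine with mTeSR and 10 µM should give separate cells that cluster more readily. On Matrigel in conditioned medium, colonies should persist at 10 µM and loosen at 20 µM. Other combinations are exploratory.

2. **Assess attachment.** We will count cells at the dish surface. Nearly empty wells will be classed as failures, so that a few stragglers cannot pass for good dispersal.

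3. **Score contacts.** For each condition in each experiment, we will score about 50–100 cells in at least five areas. The contact index equals Oct3/4-positive cells with linear E-cadherin at shared borders divided by all Oct3/4-positive cells. Total staining intensity is unsuitable because the protein can remain after junctions disappear.

4. **Select a condition.** We will favor good attachment with an index consistently below that of inhibitor-free Matrigel colonies, treating experiments as the replicates.

5. **Verify identity.** Sister cultures will be split every 3–4 days with inhibitor maintained. Slightly slower doubling than on Matrigel is acceptable. They must retain Oct3/4 and Nanog, produce all three germ layers and rebuild colonies on Matrigel after drug withdrawal.

Our predictions rest on a single laboratory's work, with only qualitative support for attachment, so our own counts will govern the choice. We will also karyotype the selected culture.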